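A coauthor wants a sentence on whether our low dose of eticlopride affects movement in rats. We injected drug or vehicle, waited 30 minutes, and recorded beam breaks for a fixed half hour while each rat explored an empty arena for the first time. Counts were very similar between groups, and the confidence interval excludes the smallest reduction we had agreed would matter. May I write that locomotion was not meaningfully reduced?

Yes, write that, and give the group difference, its confidence interval, the dose and the testing window.

Such a claim is risky when it rests on well-trained, cued behaviour, such as collecting a signalled reward. Those actions can hold up under a dopamine antagonist while spontaneous movement declines. Your rats were exploring an empty arena with no learned task, so you measured spontaneous movement itself. Recording times were equal too, which makes the counts directly comparable. The usual reading stands for that dose and delay.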